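What can a reproducible number still conceal? When neural network layers are matched to brain regions, the winning layer can recur in new listeners yet change under another scoring method, because the methods weight features differently.

In vaccine research, antibody potency can hold up on reassay yet differ in another rabbit cohort given the same vaccine, for unknown reasons. Each kind of repeat preserves something that helps to set the answer.

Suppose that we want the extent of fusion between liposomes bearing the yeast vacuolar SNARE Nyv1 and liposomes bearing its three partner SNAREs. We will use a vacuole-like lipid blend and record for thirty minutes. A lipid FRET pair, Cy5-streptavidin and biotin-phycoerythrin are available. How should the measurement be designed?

Whichever population receives the dyes, that choice will persist through the replicates, as the scoring method and cohort do. Lipid signals from vacuolar SNAREs can depend on it, so a tight estimate could be too high or too low. Content signals do so with neuronal SNAREs stimulated by synaptotagmin-1 C2AB, but here that is only a suspicion.

Settle it by measuring both orientations before interpreting either amplitude. Prepare each population twice, once with 1.5 mol% of each dye plus Cy5-streptavidin and once with biotin-phycoerythrin. Match size, lipid and protein content, and run the complementary pairs together with 5 µM unlabeled streptavidin outside. Compare each readout across independent preparations. Where the orientations disagree, present both and withhold an extent of fusion.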